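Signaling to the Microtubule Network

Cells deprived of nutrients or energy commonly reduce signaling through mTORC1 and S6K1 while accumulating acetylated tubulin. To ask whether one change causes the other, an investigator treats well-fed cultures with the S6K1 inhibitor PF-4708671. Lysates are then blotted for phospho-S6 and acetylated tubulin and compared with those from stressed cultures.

Matching losses of phospho-S6 conceal different states of the kinase. Stress removes phosphate from S6K1 Thr389, whereas PF-4708671 causes it to accumulate. Because the dephosphorylated protein may support acetylation, expect the drug to reduce acetylated tubulin with dose and time, resembling S6K1 depletion. An inhibitor therefore need not reproduce stress or preserve non-catalytic functions. Measure phospho-Thr389, phospho-S6 and acetylated tubulin against their respective totals in vehicle, drug and stress samples. Evidence for the decline is narrow and its mechanism unproven, so confirm the direction in each cell type.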